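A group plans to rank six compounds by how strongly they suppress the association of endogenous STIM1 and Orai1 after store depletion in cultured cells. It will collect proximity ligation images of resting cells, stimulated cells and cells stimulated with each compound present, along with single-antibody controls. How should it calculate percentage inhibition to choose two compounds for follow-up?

For resting, stimulated and compound-treated readings R, S and D, inhibition is 100 × (S − D)/(S − R). This requires S to differ reliably from R.

Imaging turns amplified signals into N spots covering total area A per cell. Depletion can raise mean area, A/N, without detectably raising N. A count-based denominator then approaches zero, making rankings unstable. Counts rise in some labs, however, so check locally.

Measure N, A/N and intensity in the controls first, ideally in three independent experiments. Report all three, and rank compounds using whichever separates S from R most reproducibly.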